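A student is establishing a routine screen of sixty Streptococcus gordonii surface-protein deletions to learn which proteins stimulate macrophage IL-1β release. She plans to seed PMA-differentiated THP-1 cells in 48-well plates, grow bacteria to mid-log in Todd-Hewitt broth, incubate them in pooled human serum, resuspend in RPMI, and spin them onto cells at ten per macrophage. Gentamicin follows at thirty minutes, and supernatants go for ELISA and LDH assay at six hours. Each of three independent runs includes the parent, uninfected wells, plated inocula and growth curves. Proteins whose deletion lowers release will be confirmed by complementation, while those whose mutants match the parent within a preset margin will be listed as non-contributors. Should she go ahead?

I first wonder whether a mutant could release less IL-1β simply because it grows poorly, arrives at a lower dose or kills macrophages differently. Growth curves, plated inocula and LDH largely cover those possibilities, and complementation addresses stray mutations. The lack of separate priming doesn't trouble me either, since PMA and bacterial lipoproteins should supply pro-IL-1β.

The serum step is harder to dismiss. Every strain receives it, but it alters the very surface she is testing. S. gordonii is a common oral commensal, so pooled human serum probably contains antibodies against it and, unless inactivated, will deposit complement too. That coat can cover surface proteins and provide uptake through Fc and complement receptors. So does adding ten bacteria per macrophage put the same number inside for every strain? A surface deletion could change both coating and direct binding, so uptake may differ even without serum. If ingested bacteria drive release, extra uptake could make a weakly stimulating mutant match the parent, while poor uptake could create a hit that even complements. None of her controls counts internal bacteria. Release can also be triggered from outside, so a difference in uptake would not by itself explain a result.

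I wouldn't go ahead without two additions. For every strain, including apparent negatives, she should pair IL-1β with intracellular counts, with and without serum, plating washed, lysed wells after an hour of gentamicin. Where counts differ from the parent's, she should adjust the inoculum and compare release at matched intracellular loads before classifying the protein.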